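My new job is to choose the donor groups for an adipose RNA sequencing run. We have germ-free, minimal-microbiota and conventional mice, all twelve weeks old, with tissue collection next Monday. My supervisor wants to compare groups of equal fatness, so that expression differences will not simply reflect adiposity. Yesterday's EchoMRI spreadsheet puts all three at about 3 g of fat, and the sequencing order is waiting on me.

The whole design rests on those fat values being comparable, and I cannot assume they are. Caeca run to roughly 3 g, 1.5 g and 0.5 g in these groups, and the instrument appears to assign some caecal contents to fat. A germ-free reading might be almost right or almost double, so I could end up sequencing leanness and calling it microbial signalling.

No spreadsheet adjustment rescues this. Taking the caecum off body weight changes nothing in the fat column, and a second scan after excision brings its own bias by lifting conventional values.

I will hold the order and judge fatness from Monday's tissues. After weighing each mouse and removing and weighing its full caecum, I will pass the coded carcass to a blinded dissector. She will collect interscapular brown, inguinal and visceral fat to agreed boundaries, weighing each promptly before freezing. I will then fit depot grams = intercept + group effect + slope × live lean mass. If the depots differ, we cannot describe the groups as matched, and the expression analysis must allow for adiposity.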